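**Choosing how hard to drive a preparation**

A good human DNA control seems to prove that a dried blood spot was properly extracted. Yet overnight lysis in hot guanidine thiocyanate can improve that control while making scarce malaria parasite DNA undetectable. Nobody knows why, and one or two hours serves better.

Germinated bottle gourd seeds soaked in bacteria carrying a gene-silencing vector show a similar reversal. A dilute suspension silences most seedlings, whereas the density customary for leaves silences far fewer, possibly through stress. In both procedures, the wanted output falls once treatment passes a moderate level.

**Worked case**

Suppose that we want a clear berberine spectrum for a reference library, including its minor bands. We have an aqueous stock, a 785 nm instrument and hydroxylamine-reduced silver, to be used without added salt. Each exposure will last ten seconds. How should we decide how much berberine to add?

The amount sets the strength of a preparative step, since berberine itself aggregates the silver, and such steps can be overdone. It corresponds to lysis time or bacterial density. Visible aggregation, like the human control, can reassure us while the wanted output is poor. A saturating dose could therefore bury the minor bands in noise.

The analogy cannot supply the optimum, which is a fact about this colloid. The signal is greatest near 1 µM, several times weaker from 10 to 100 µM, and absent at 0.1 µM. Calculated monolayer coverage cannot place so narrow a peak. Mix one volume of 20 µM berberine with nineteen of colloid and measure at once. Then compare doses on either side, looking for the strongest extinction band near 700 nm.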